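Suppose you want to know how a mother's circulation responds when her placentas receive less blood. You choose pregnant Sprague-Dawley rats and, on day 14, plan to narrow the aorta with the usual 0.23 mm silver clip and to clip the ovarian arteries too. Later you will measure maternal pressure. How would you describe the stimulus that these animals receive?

Every reading you collect starts with a clip on the vessel that feeds both the womb and the hind legs. You will hear that it trims flow by 35–40%. At placement, it actually removes about 85%.

So choose your operation deliberately. To protect the legs, use only 0.10 mm clips, on both uterine and both ovarian arteries. For an acute 35–40% aortic drop, surgeons' experience points to roughly 0.43 mm; tune that with a flow probe and see whether pressure still rises. For today's question about placentas, take the four small clips.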